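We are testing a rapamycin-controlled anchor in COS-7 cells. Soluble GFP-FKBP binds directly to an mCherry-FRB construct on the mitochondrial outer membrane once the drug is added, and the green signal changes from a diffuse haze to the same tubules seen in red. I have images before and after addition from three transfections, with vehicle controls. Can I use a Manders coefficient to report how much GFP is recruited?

Build the mitochondrial mask from mCherry alone at each time point, so that the region you measure is independent of the GFP response. Then go ahead with Manders.

Overlap fails when a protein gathers next to its target, for example on vesicles that stop beside mitochondria. Your soluble reporter binds the very molecule that defines the mask and traces the same tubules, so a proximity analysis is unnecessary.

1. Subtract cell-free background, exclude saturated images and check bleed-through with single-color controls.
2. Outline each cell and apply one thresholding rule to all the mCherry images.
3. Calculate the coefficient as summed GFP intensity within the mask divided by summed GFP intensity in the cell.
4. Subtract each cell's starting value from its final value, since diffuse GFP gives some overlap before any recruitment.
5. Average these changes within each transfection, and compare rapamycin with vehicle using those means.

An increase beyond the vehicle change can be read as recruitment. Confirm that it survives modest changes in the threshold.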